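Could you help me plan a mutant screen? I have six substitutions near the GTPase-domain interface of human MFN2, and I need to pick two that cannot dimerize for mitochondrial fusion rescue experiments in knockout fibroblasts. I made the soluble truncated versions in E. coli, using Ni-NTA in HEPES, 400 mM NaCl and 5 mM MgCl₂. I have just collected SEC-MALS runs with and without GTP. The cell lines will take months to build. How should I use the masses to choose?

Most people would rank the mutants by the mass gained with GTP and pick those that gain least. With your preparation, that could select mutants that dimerize perfectly well. MFN2 made in those buffers brings E. coli nucleotide with it and is mostly paired before you add anything. A small shift could mean either that assembly failed or that it had already happened. Look at your untreated wild type, which I expect is nearer 100 than 50 kDa.

Remake the panel, including wild type, as follows.

1. Remove magnesium from every buffer before gel filtration, and use the high salt given below. This pair of changes is what matters, and we do not know whether either suffices alone. Stay at 4 °C and pH 7.5, with 2.5 mM β-mercaptoethanol through step 4.
2. Prepare lysates in 50 mM HEPES, 1 M NaCl, 30 mM imidazole, 1 mM PMSF and 1 µM DNase I.
3. Rinse the loaded Ni-NTA with 20 mM HEPES, 1 M NaCl and 30 mM imidazole, then increase imidazole to 300 mM for elution.
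4. Dialyze overnight against 20 mM HEPES and 800 mM NaCl. If your tag is cleavable, include protease, remove it afterward, reload Ni-NTA in dialysis buffer, and retrieve MFN2 with the rinse buffer.
5. Run gel filtration in 20 mM HEPES, 150 mM KCl, 5 mM MgCl₂ and 1 mM DTT.
6. Confirm that each untreated protein is monomeric. Also denature some and check for GDP and GTP by ion-pair reversed-phase HPLC at 254 nm, since mass cannot show an empty site.
7. Repeat SEC-MALS after two hours at room temperature with 50 µM protein and 500 µM GTP, GDP·BeF₃⁻ or GDP.

Wild type should dimerize with the first two only. Choose mutants that remain monomeric with both but still bind nucleotide by calorimetry.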